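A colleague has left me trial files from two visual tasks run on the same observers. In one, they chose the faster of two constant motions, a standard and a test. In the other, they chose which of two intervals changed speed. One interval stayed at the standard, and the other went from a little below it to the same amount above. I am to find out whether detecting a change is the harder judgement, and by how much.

The decision that matters most is what goes on the horizontal axis. With standard V, the step runs from V − d to V + d, so 2d looks natural. Yet an observer can answer by comparing just the starts or just the ends, which differ by d. Using 2d would make that person seem twice as bad with perfectly ordinary sensitivity, and dividing by V − d would add to the error.

First, I will check that speeds are all in world units or all in retinal units. I will fit change accuracy against d = v_end − V and ordinary accuracy against Δ = v_test − V, taking thresholds at one accuracy level. The main figure gets d/V beside Δ/V. The full step gets a labelled secondary analysis, and a deficit found only there will not establish poorer sensitivity.

Next come the predictions, assuming independent Gaussian noise σ on every estimate. Ordinary discrimination has d′ = Δ/(√2σ). Comparing ends has d′ = d/(√2σ), so d/Δ should be 1. Comparing within-interval changes has d′ = 2d/(2σ), so it should be 0.71. I will compute the ratio per observer and put a confidence interval on the group estimate. If it is reliably above 1, scoring cannot explain the cost.

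The baseline needs checking too, since distance or duration covaries with speed. I will look for interleaved catch trials with equal speeds, where one interval lasts longer and travels farther, and request them if they are missing. A binomial test against 50% will show any preference. Calling the longer one faster points to distance, and avoiding it points to duration.

I should also confirm the design in the files. A step starting at V has no factor of two, and the end-speed account does not directly cover single intervals or widely varying base speeds.

Finally, evidence on what people really do is thin, so matching thresholds will not prove a strategy. To test perception of the step itself, I would vary base speeds enough between intervals to make starts and ends useless.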